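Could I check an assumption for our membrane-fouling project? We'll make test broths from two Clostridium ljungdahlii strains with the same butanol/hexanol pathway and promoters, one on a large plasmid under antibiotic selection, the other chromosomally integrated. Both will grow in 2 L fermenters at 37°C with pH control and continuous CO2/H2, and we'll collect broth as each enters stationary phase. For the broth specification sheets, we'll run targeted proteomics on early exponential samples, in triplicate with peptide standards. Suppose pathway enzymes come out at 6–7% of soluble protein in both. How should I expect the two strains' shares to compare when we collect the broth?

Matching shares in early exponential phase would tell you that the strains express the pathway similarly soon after leaving their seed cultures. Whether that holds at collection depends on what acts unequally on them over the following days of slow growth on gas.

Promoter activity may change as growth slows and hydrogen transfer becomes limiting, but the promoters are identical, so that should move both shares in the same direction. Butanol and hexanol disturb membranes, and 37°C may be uncomfortable for some imported enzymes, but both strains carry the same proteins and should initially face similar alcohol levels. Neither effect gives a strong reason for them to separate.

The antibiotic is present in only one vessel. The usual choices for this organism, thiamphenicol or a macrolide, act on translation, but any direct effect on resistant cells should already show in your early sample. More important is that they mainly arrest susceptible cells, and that selection can weaken during a run. The resistance enzyme inactivates thiamphenicol, while macrolides, particularly erythromycin, decay in warm, mildly acidic broth. Holding the pH at a normal setpoint for this organism does not prevent either.

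That matters because growth on CO2/H2 yields very little ATP, and spending 6–7% of soluble protein on a foreign pathway is expensive. Cells that lose the large plasmid, carry fewer copies or delete part of it gain an advantage, and their protein dilutes the pathway enzymes in a bulk measurement. The integrated strain bears a similar expression cost, but every daughter inherits the genes, so escape requires a much rarer mutation. Triplicates and peptide standards cannot reveal a drift that happens after sampling.

I would expect the integrated strain to have the higher share at collection, staying nearer its early value while the plasmid strain falls. I am moderately confident of that direction, and much less sure of the size. For the specification sheets, run the proteomics on samples taken when you harvest.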